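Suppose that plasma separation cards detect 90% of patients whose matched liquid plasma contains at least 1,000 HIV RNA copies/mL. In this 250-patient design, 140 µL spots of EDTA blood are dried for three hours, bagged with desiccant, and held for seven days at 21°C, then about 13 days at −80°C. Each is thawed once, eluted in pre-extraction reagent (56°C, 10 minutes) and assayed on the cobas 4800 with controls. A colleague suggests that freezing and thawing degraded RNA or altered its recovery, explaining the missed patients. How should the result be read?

Let's follow the RNA through each step. EDTA prevents clotting and also binds metals that promote RNA cleavage, and it is too dilute after extraction to hinder PCR. The membrane holds back cells and their HIV nucleic acid, while the stabiliser protects the plasma RNA. Drying, desiccant and the bag keep water away, so seven days at 21°C is mild. The chaotropic reagent lyses virus and inactivates RNases, and ten minutes at 56°C mainly helps elution.

Could freezing hurt? Freeze-thaw damage largely comes from ice and concentrated solutes, and we have removed most of the water. Condensation could rewet a card opened cold, but one brief exposure before lysis should do little. To lose a patient at 10,000 copies/mL, we would need roughly 90% loss, which is implausible here. A small loss could tip only borderline samples.

Those samples are already vulnerable. A spot yields only tens of microlitres of plasma, so at 1,000 copies/mL we have roughly a few dozen copies before extraction losses. Sampling and assay scatter readily produce misses.

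We should therefore read 90% as the sensitivity of this card workflow, with freezing an unlikely explanation for the remainder. We would expect the missed patients to cluster near 1,000 copies/mL, which their liquid plasma values can confirm.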